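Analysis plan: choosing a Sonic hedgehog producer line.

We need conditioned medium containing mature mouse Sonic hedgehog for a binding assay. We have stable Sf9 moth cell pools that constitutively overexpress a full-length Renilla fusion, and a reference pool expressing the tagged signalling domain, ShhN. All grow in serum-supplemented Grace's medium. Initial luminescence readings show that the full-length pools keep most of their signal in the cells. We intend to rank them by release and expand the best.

Every pool will receive added cholesterol before and throughout collection, and ranking will wait until then. Hedgehog uses cholesterol as a reactant when it cleaves itself. Although this protein is mammalian, its insect host cannot synthesise sterols, and serum may not meet demand. Precursor stranded in the endoplasmic reticulum would inflate lysate readings, so our present data could lead us to discard a good producer.

1. We will add water-dispersible cholesterol to complete medium at 0, 0.5×, 1× and 2×, where 1× is 4 µL of 250× concentrate per mL. ShhN will receive the same series. Carrier-only wells will be included if possible, since cyclodextrin could itself alter release.

2. Our starting schedule will be five days of supplementation followed by 36 hours of collection in fresh medium. Each medium change will contain the assigned dose.

3. Lysate blots against the signalling domain will give f = processed/(processed + precursor). We will adopt the lowest dose at which f plateaus without harming the cells, using a cytoplasmic firefly reporter to follow their condition.

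4. Release will be R = medium Renilla activity/lysate Renilla activity. We will infer a shortage if supplementation raises f and R in full-length pools without raising R for ShhN.

5. We will rank pools at the adopted dose and list R, f and dose for each. R/f will estimate release relative to mature cellular protein, assuming equal brightness of both forms and no release of precursor.

The supporting evidence comes from Hedgehog fusions in fly cells, so a gain in Sf9 cells is plausible but must be established by our dose series. We expect little benefit if processing is already complete. ShhN will not be treated as a freely secreted standard, because its trafficking may differ, and cleavage will not be taken as proof of palmitoylation.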